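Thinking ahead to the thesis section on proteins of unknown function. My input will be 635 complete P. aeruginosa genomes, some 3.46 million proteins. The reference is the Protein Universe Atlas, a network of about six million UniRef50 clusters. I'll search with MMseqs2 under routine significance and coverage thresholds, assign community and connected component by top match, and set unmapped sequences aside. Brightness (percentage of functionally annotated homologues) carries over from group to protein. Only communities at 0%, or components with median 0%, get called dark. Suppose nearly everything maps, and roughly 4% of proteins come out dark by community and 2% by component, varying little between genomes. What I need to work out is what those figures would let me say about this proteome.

Let's turn the percentages into counts. We have about 5,450 proteins per genome, so roughly 220 are dark by community and 110 by component.

Could a single top match make known proteins look dark? Occasionally, but P. aeruginosa is well represented in UniRef, so most queries should hit their own cluster or a close relative. A known protein would also have to land in a community with no annotation at all. Inflating our figure by one percentage point would take about 35,000 such errors, or 55 per genome, which is unlikely.

We should also consider grouping. Components are broader and can absorb dark communities among annotated relatives, so the twofold gap reflects resolution. Both cutoffs are strict, and a protein can escape them while its actual role remains unknown.

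We can therefore say that the Atlas covers nearly all of this proteome, and that a small, consistent share belongs to unannotated groups: about 4% (138,000 sequences) by community and 2% (69,000) by component. These are conservative measures of unknown function, counting recurring proteins across strains. They don't establish that the remainder is characterised or that every strain carries the same dark families, and we would report the unmapped fraction separately.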